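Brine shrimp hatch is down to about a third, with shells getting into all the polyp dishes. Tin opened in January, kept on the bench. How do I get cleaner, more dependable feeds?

The cysts have probably deteriorated from moisture and warmth on the bench, so buy a fresh tin. Divide it into airtight tubes, refrigerate them with desiccant, and let each warm up before opening to avoid condensation.

Hatch 1 to 2 g per litre in 25 to 30 g/l sea salt at 26 to 28 °C and pH 8 to 8.5, with light and enough aeration to keep everything suspended. Harvest at about 24 hours. Run old and new cysts side by side once. If both hatch poorly, check temperature, pH and aeration, and scrub the hatcher.

For clean feeds, turn off the air, shade the top of the cone and light the bottom for five to ten minutes. Empty shells float and unhatched cysts sink, so discard the first brown sediment, collect the orange nauplii and leave the surface layer behind. Rinse on a roughly 125 µm sieve and resuspend in polyp medium. If shells persist, draw the nauplii to one side of a shallow dish with a lamp and pipette from there, or switch to decapsulated cysts sold specifically for hatching.

Change the polyps' medium a few hours after feeding, and keep two staggered hatchers going so that one bad batch doesn't cost you a feed.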